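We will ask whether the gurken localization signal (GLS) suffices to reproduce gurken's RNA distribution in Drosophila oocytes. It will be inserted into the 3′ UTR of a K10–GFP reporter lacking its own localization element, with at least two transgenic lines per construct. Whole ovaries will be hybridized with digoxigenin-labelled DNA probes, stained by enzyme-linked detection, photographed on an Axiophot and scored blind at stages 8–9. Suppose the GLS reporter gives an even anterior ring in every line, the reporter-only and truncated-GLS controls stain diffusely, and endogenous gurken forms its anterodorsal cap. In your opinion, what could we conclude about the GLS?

My first question is whether the ring really belongs to the reporter. Endogenous K10 RNA also collects around the anterior margin, so a probe containing K10 sequence could reveal a ring that owes nothing to the GLS. A GFP-specific probe avoids that. But endogenous K10 is also present in the reporter-only and truncated-GLS ovaries, and those stain diffusely. Provided the same probe is used throughout, the ring depends on the intact GLS.

Next I wonder whether a dorsal bias could be hidden. Enzymatic staining can saturate, and abundant reporter RNA might overload a limited dorsal anchoring system. To turn a true cap into an even ring, though, either effect would have to erase a strong asymmetry in every independent line. The same method resolves the endogenous cap, and overloading should still tend to leave some enrichment beside the nucleus. I could miss a slight bias, but probably not a gurken-like pattern. Shorter colour development in the weakest line would be an easy check.

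Timing also crosses my mind, because gurken itself can pass through an anterior ring before concentrating dorsally. That might explain some early stage 8 oocytes, but not a ring persisting through stage 9, when endogenous gurken has formed its cap.

So I would conclude that, in this reporter, the GLS is sufficient for localization to the oocyte's anterior cortex, but not for reproducing gurken's anterodorsal distribution. The truncation shows that the removed sequence is needed for this anterior activity. Dorsal restriction probably requires additional gurken sequences or some feature of the native transcript's context, such as the element's position or the RNA's translation. The experiment does not identify that requirement or show that the GLS is necessary in native gurken. I would next add other gurken regions to the reporter and look for restoration of the cap.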